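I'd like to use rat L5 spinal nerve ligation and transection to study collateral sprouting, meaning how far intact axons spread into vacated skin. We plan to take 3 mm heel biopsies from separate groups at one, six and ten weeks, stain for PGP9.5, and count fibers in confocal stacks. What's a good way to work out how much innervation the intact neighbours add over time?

You have an emptied territory, weeks for it to fill, and a stain that doesn't reveal where a fiber came from. Whenever the original occupants survive an injury, refilling has two possible sources: the neighbours can expand, or the originals can return.

Your originals are the L5 neurons. Their axons can leave the nerve just above the ligature, form an easily overlooked translucent bridge around it, and reach the paw in three to four weeks. The one-week biopsy should precede them, but any L5 endings in the later samples would be scored as collateral sprouts, exaggerating the neighbours' growth.

So establish whether L5 reconnects after your own surgery. In companion rats, inject DiI into the heel just after transection, and look for labeled L5 ganglion neurons at each biopsy time. Inspect the ventral side of every ligature under magnification, however secure the knot looks. For a functional check, probe the heel and stimulate the sciatic nerve while recording from centrally cut L5 dorsal root filaments, sampling most of the root in a terminal session.

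Re-cutting the nerve just before biopsy won't help, since freshly disconnected endings still stain. Attribute the gain to intact neighbours only if the tracing and recordings show no L5 connection to that skin. Otherwise, report it as total reinnervation, to which both spared and regenerated axons may contribute.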